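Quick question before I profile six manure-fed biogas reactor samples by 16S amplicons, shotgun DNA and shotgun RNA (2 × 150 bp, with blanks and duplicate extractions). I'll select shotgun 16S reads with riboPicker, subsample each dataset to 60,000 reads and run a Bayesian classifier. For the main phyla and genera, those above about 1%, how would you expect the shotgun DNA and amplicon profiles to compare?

I'd expect largely the same main phyla and a broadly similar ranking, with noticeable differences in proportions and looser agreement among genera. Firmicutes and Bacteroidetes will probably dominate both profiles.

Is 60,000 reads enough? A taxon at 1% contributes about 600 of your selected 16S reads, with a counting error of roughly 25, so it would read about 0.9 to 1.1%. Even if paired reads halve the independent count, you won't miss it. That depth only limits you among much rarer taxa.

The differences will come mostly from the methods themselves. Amplicons depend on primer matching and PCR efficiency, so some groups may shift severalfold, particularly methanogens if the primers favour bacteria. Shotgun reads avoid that primer bias, but they fall anywhere along the gene, including conserved stretches, so more of them will be left unclassified at genus level. Both count 16S genes, so copy number affects them alike. Your duplicate extractions will show how large a gap needs to be before you attribute it to the method.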